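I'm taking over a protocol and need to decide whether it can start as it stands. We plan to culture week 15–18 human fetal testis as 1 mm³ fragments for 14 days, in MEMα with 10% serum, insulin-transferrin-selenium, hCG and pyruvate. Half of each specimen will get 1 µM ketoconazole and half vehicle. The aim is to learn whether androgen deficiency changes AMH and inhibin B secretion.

Reading down the recipe, I see that one ingredient works against the treatment. We want to starve a tissue of a product while also telling it to make more. An enzyme that's only partly inhibited leaves room for that signal to win back the shortfall.

The signal here is hCG, and the leaky block is ketoconazole. If testosterone stays up, I'd see unchanged AMH and inhibin B and call them independent of androgen, without ever having made the tissue deficient. That mechanism is plausible but unproven, and other groups' results are mixed, so I need to check our own cultures.

Would tissue this old make enough testosterone unprompted? I couldn't have deduced it, but it does: in medium pooled over 14 days, the drug lowers testosterone by about 30–45%.

So it isn't ready. I'll strike hCG from the base medium, since it can mask suppression, and add no LH. Each specimen will supply vehicle and ketoconazole arms, both at 0.1% DMSO, plus a separate 1 IU/mL hCG arm to show responsiveness. I'll collect all medium every 48 hours, pool it per fragment, and confirm by LC-MS/MS that testosterone fell before I interpret either hormone.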